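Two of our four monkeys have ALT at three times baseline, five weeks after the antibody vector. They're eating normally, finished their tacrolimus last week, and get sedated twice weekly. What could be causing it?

My best bet is a T cell response against transduced hepatocytes, directed at capsid or the antibody and released by stopping tacrolimus. Week five is typical, and animals often look well. Next is muscle injury from repeated sedation, especially with intramuscular ketamine, which can raise ALT too. Less likely are liver stress from high transgene expression and drug injury or infection related to immunosuppression.

Get CK, AST, ALT, GGT, bilirubin and a blood count on all four now, plus GLDH if available, drawing promptly after sedation. High CK with AST above ALT and normal GLDH points to muscle, so rotate injection sites and combine procedures. Raised GLDH or predominant ALT with normal CK points to liver. Check serum antibody levels and anti-drug antibodies too, and freeze PBMC for capsid and transgene ELISpot before any steroids. Stored sera will show whether the rise preceded withdrawal.

Talk to your vet today and repeat the chemistry in two to three days. If the pattern is hepatic and ALT is climbing or expression is falling, I'd start prednisolone at about 1 mg/kg daily without waiting for ELISpot, consider restarting tacrolimus, and taper slowly once ALT settles. Lost expression may not return.

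Rising bilirubin, prolonged clotting or poor appetite needs same-day attention. If ALT doesn't respond, move to viral testing, including CMV and hepatitis A, and a biopsy.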